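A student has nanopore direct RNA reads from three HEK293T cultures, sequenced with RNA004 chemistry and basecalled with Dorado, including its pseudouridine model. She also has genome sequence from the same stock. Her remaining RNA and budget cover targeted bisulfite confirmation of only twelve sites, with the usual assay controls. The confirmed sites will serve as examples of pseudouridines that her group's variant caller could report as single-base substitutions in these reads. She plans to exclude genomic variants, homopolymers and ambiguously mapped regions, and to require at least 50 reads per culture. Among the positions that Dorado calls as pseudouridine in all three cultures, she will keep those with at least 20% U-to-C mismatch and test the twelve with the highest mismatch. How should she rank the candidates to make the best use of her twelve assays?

A variant caller responds to reads that disagree with the reference, so the pseudouridines most likely to fool it are those most often read as another base. That matters because ranking by mismatch looks, at first, like a textbook selection bias. How strongly pseudouridine disturbs basecalling depends on the neighboring sequence as well as on the fraction of molecules modified, and the top twelve will probably favor a few sequence contexts. This would mislead her if she wanted to describe typical sites or estimate Dorado's accuracy. But she wants examples that could be reported as substitutions, and she is selecting for exactly that property.

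Could the highest mismatches be something else? A true T-to-C variant would rise straight to the top, especially in an aneuploid line like HEK293T, but her genome sequence from the same stock lets her remove those. Misplaced reads from paralogs and alignment slips in homopolymers are covered by her other exclusions. Sampling noise is also a small concern. With 50 reads, an observed mismatch of 50% has a standard error of about seven percentage points, and she has three cultures. Chance may shuffle close neighbors in the ranking, but it is unlikely to turn a weak site into a leading one.

A subtler point is that Dorado's modification call and the mismatch come from the same electrical signal, so their agreement is not independent proof. Another uridine modification, or an awkward sequence, might produce both. Bisulfite addresses this by detecting pseudouridine through different chemistry, as an adduct that causes deletions during reverse transcription. Some candidates may fail, which costs an assay but does not create a false example.

Would another ranking do better? Sorting by Dorado's modification score could favor sites that are confidently modified yet usually read as U, which are less likely to trouble the caller. Spreading the assays across the mismatch range would help show how mismatch relates to modification level, but it would spend scarce RNA on a question she has not asked.

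We can therefore be fairly confident that her ranking suits her purpose. She should go ahead as planned and test the twelve filtered candidates with the highest U-to-C mismatch.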